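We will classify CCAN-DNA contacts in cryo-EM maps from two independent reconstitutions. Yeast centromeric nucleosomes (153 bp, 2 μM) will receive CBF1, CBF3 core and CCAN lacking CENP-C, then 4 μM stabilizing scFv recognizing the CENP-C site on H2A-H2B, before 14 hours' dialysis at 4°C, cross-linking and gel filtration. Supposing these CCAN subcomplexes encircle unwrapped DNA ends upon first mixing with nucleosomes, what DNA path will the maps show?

Follow one nucleosome through your protocol. Its loosely held DNA ends meet CBF1, CBF3 and CCAN, and on your premise they become encircled straight away. Only then does the scFv arrive and bind H2A-H2B. One could worry that an antibody standing in for CENP-C creates the encircling mode, but it cannot have initiated something that was already there.

It could still change what survives. To erase that state, the scFv would have to displace CCAN or drive the ends back onto the histones. Its epitope is on the histone face, however, and there is no CENP-C for it to compete off. Stabilizing H2A-H2B may reduce DNA breathing, but rewrapping an enclosed end would require breaking extensive CCAN-DNA contacts, so I would expect small local changes at most.

The complex then spends 14 hours in the cold, long enough to open and close, and a short linear duplex could in principle slip out. But the components stay at micromolar concentrations inside the dialysis membrane, favouring rebinding, while CBF1 and CBF3 provide sequence-specific anchors. Cross-linking then secures the assembly before gel filtration dilutes it. Some particles may lose a CCAN, but wholesale loss is unlikely.

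I would expect both reconstitutions to show DNA partly wrapped around the histone core, with the unwrapped ends leaving it and passing through the CCAN channels, enclosed by protein. Classify those contacts as encircling wherever the surrounding density is resolved, allowing for weaker DNA tips and some partly occupied classes, and describe the structure as the scFv-stabilized complex lacking CENP-C.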